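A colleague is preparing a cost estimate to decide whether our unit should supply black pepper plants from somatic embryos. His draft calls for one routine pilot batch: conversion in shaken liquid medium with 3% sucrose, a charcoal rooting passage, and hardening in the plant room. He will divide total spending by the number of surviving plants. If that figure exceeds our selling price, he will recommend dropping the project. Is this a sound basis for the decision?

Survivor counts are the end product of conversion, rooting and hardening, and they depend heavily on the sugar supplied during conversion. Black pepper embryos converted in 3% sucrose make weak taproots, and about half the plantlets die during hardening despite the rooting passage. In 3% glucose, more embryos convert, the taproots grow thick and branched, and nearly all the plantlets survive without that passage. This holds for Karimunda and Sreekara, and glucose is a sensible starting choice for other cultivars, where it is untested.

His arithmetic is fine, but his pilot would spread the spending over roughly half the achievable plants while paying for an unnecessary transfer. He could reject a viable project on the strength of an avoidable loss.

The pilot should multiply embryos on hormone-free Schenk and Hildebrandt medium with 1% sucrose, as they barely multiply in 3% glucose. It should then convert them for 30 days in liquid medium with 3% glucose, renewed halfway, and pot them directly under moistened bags for 15 days. He should base his recommendation on the cost per survivor from that batch.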